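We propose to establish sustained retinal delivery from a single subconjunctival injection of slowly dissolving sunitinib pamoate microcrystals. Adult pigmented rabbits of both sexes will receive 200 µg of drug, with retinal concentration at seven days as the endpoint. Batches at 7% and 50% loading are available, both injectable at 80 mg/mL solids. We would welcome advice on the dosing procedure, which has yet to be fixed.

Review: Whatever procedure you choose will determine whether the depot is compact or diffuse. A diffuse store presents more surface to all its neighbours, including those that empty it to no purpose.

It would be natural to raise a 500 µL bleb to cover the sclera. However, the overlying conjunctiva is rich in vessels and lymphatics, which probably clear a spread-out dose sooner. You could lose most of the attainable retinal level and judge the crystals insufficiently long-acting.

On the modest evidence available, a few microlitres of this suspension can outperform the same dose in half a millilitre by around four- to fivefold in rabbits. I would specify the lowest reproducible volume, and let that decide the batch. Dividing dose by loading and by solids concentration gives about 36 µL for the 7% material and 5 µL for the 50% material. Use the latter, place it posteriorly, and commit in the proposal to assaying the delivered dose and recording reflux for every eye.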